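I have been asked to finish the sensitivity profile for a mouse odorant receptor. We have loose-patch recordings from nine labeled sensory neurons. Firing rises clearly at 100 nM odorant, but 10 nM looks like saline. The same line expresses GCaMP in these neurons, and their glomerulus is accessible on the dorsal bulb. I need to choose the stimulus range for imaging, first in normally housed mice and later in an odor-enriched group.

First I must work out what the whole glomerulus could reveal before dropping any dose. My nine recordings only cap the response at 10 nM. Imaging pools hundreds of axons on every presentation, which can outweigh optical noise.

I'll choose a plausible rate increase, Δr, from the confidence interval and the dose-response curve. Then I'll calculate d′ = Δr√N/σ, where N counts the imaged axons and σ is the trial-to-trial standard deviation of firing rate. Supposing Δr is 1 Hz and σ is 5 Hz, one cell gives 0.2, while 400 give 4. Shared noise, sparse labeling and poor optics would lower that ceiling.

So the weak end stays in. Evidence for this advantage is narrow, and bath concentrations won't translate directly to vapor, so I'll bracket both thresholds with matched delivery. I'll measure ΔF/F over all the glomerulus's labeled terminals, average repeats within each mouse, and require a signal that exceeds solvent and grows with dose.

The enriched group needs its own spike dose-response curve, because presynaptic changes could alter calcium without altering receptor sensitivity.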